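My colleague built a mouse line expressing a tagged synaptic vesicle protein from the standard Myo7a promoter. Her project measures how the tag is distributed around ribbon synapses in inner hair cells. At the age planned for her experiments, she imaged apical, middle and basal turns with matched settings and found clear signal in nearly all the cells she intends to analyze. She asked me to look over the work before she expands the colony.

Her choice is sound. This promoter causes trouble when an experiment needs basal or uniform outer hair cell expression, because it follows only the canonical Myo7a isoform, which fades from those cells toward the base. Her measurements are in inner hair cells, where that isoform predominates and the promoter is strong. She has also confirmed expression at the right age and positions. Some tag may appear in other hair cells, but that will not affect images of identified inner hair cells. She should keep the construct and expand the colony.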